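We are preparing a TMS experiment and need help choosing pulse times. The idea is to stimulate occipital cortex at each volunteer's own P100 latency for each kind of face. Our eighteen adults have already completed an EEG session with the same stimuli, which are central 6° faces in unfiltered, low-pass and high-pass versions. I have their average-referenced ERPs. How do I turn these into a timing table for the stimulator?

Your biggest risk is timing the high-pass pulses to something other than a P100. Small high-pass faces at fixation can produce a trough at Oz, O1 and O2, where an automatic search may report the subsequent rebound. Derive all your latencies from PO7 and PO8.

Start by confirming polarity, because this pattern is not established for every setup. View scalp maps around 100 ms and traces from those five sites, one face type at a time. In a combined trace, the other two types can outweigh the trough. Trust only sites with a positive peak for all three.

Next, choose a single interval that brackets all three peaks generously. Use 60 to 140 ms provisionally, lengthening it if necessary, since the high-pass peak can fall near 140 ms. Don't borrow a fixed delay or reject a peak for its relative size, as both timing and amplitude order vary between laboratories.

Fill the table with the time of the highest local maximum for each volunteer, face type and hemisphere. Check every entry against its waveform and make sure it precedes the N170. Where no peak exists, flag the cell and look for reversal. Some overlapping negativity may persist laterally, so these times are not pure measures of processing speed.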